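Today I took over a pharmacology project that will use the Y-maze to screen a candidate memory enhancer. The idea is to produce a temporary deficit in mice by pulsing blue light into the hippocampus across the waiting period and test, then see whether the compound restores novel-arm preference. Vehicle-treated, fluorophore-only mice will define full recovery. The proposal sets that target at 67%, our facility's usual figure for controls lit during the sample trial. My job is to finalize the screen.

Normally I would adopt the facility figure and start choosing doses. Here that could give me a recovery target that even healthy controls cannot reach. Pulses spanning the wait and test can themselves reduce preference to around 50%, although identical pulses during sampling do no apparent harm. There would then be no opsin-dependent deficit for the compound to reverse.

My provisional target is therefore 50–55%, which leaves a window of five points at most. Little evidence exists on how widely this happens, and distraction by the flashes is only a suspicion, so I will measure the window before dosing.

I will mask the implants, familiarize the mice with flashing elsewhere, and assign tethered, vehicle-treated, opsin-free animals to no illumination, sample illumination, or the screening schedule. The screening group's mean minus 50 is all the preference that stimulation could abolish. Unless it is clearly positive, we need another task, such as rewarded T-maze alternation. Should every group in the eventual screen score at chance, I will record an assay failure and leave the compound's efficacy undecided.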